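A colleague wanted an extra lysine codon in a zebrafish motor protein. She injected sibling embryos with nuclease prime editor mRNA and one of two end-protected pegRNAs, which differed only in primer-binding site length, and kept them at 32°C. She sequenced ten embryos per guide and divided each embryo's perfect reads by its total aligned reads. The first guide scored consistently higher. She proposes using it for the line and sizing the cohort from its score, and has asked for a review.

Her reading is sound. A higher score can mislead when it is calculated among edited reads alone. For example, adding an abasic spacer to a guide without a homology arm removes scaffold-containing products in embryos, which can improve that score without detectably adding perfect alleles. She divided by total aligned reads, however, so unedited molecules remain in her denominator. Her score is already the yield, and a higher value means that more of the sampled DNA carries the allele she wants. Both guides are pegRNAs, so they also have the arm that favors exact insertion.

She can proceed in the usual way.

1. She should file the counts of exact, imprecise-insertion, indel-only and unedited reads for each embryo, along with the alignment settings. Keeping the embryos separate records how much the injections varied.
2. She should inject the production clutches at the one-cell stage with the first guide, using the same dose and the same 32°C incubation. There is no reason to switch to ribonucleoprotein, since mRNA gives a similar yield for three-base inserts, with fewer indels.
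3. She should sequence a few embryos from those clutches to confirm that the injections worked before committing tank space.
4. She should use the measured yield to guide how many fish she raises, allowing for normal rearing losses. A margin is sensible because injected fish are mosaic, and the allele fraction in an embryo only roughly predicts that in its germline.
5. She should outcross each adult and genotype enough offspring to detect a founder that transmits to only a few percent of them. The proportion of adults that transmit and the rate for each founder should be recorded separately.
6. She should sequence the codon and both junctions in the carriers chosen to start the line.

The proposal needs no further guide design or reanalysis.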